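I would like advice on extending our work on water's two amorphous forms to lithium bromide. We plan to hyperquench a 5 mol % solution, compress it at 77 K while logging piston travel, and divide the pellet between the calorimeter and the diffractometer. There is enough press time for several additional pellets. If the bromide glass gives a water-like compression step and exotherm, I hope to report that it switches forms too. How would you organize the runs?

Matching those features to water's is the standard approach, but it can mistake relaxation for a transition. Hyperquenched 5.8 mol % LiCl has both, plus a large halo shift, while apparently shedding its densification continuously. Bromide lies outside that established case, and results vary among laboratories, so spend your spare pellets on a direct check.

1. Pressure-anneal bromide glass and pure water by one schedule. A workable choice is 175 K at 1.9 GPa, decompression to 0.15 GPa at 140 K, and a quench to 77 K.

2. Give priority to their first ambient-pressure scans at 30 K/min. Look before the exotherm for the dense state's glass transition, near 120 K in water.

3. Halt just after the exotherm, anneal for 30 minutes at 128 K, cool and scan again. A large 140 K step here does not itself demonstrate relaxation.

4. Track the halo while warming fresh portions. Water's jumps, briefly appearing double.

Claim the switch if the dense and expanded glasses have different glass transitions. If the lower one appears only in water and the bromide halo glides smoothly, describe the change as probable relaxation.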